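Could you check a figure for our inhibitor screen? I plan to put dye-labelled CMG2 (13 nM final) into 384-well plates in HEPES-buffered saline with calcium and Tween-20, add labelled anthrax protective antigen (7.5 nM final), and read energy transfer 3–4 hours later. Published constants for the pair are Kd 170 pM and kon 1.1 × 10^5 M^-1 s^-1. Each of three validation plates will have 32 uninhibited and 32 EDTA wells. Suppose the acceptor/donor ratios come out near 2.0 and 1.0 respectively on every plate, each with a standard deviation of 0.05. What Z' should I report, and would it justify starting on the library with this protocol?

Let's start with the arithmetic. Z' is one minus three times the summed standard deviations divided by the separation of the means, so we have 1 − 3(0.05 + 0.05)/1.0 = 0.70.

Now, could such dilute proteins still be binding when we read? Multiplying kon by 13 nM CMG2 gives about 1.4 × 10^-3 per second, an initial half-time of roughly eight minutes. CMG2 gets used up as we go, but at least 5.5 nM remains free, so even the tail has a half-time of only about 19 minutes. Three hours gives us more than nine of those, ending with about 97% of the protective antigen bound. Labelling would have to slow association roughly threefold to leave us even a few percent short, so the incubation is comfortable.

Next we can ask whether such tight binding hides inhibitors. Multiplying Kd by kon gives an off-rate near 1.9 × 10^-5 per second, a half-life of about ten hours. A competitor added to preformed complex would therefore displace little before the read, but we avoid that by adding compounds before the protective antigen. Competition is still stiff: at half inhibition we have about 9 nM CMG2 outside the complex against a Kd of 0.17 nM, so equilibrium IC50 values will be roughly 50 times Ki. At an illustrative 10 µM, we would see at least half inhibition for Ki values around 200 nM or better. That limits our sensitivity to weak binders without invalidating the screen.

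So we report Z' = 0.70 for each of the three plates, comfortably above the usual 0.5 threshold, and yes, that justifies starting the library with the 3–4 hour read. We add compounds and EDTA before the protective antigen, match DMSO in the control wells, and inspect both raw channels for fluorescent or quenching hits.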